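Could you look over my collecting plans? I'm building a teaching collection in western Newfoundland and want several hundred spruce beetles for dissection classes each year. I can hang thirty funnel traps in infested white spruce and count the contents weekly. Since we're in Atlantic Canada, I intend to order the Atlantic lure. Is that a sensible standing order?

Run a comparison before committing. Despite its name, that lure does poorly in infested New Brunswick stands, where MCOL, seudenol and spruce terpenes bring in severalfold more spruce beetles and far fewer predatory *Thanasimus dubius*. That might reflect the local beetles' pheromone or a generally stronger mixture. For Newfoundland, the benefit remains something to check.

While beetles are flying, set ten randomized blocks, with at least 15 m between traps. Give each block three baits: the Atlantic lure, racemic MCOL plus racemic seudenol, and that pair with frontalin. Release MCOL and seudenol at 2 to 4 mg daily each at 25°C, and the added frontalin at 1.5 mg daily at 20°C. Use identical terpenes throughout, at 120 to 130 mg daily at 25°C.

Count predators and confirmed spruce beetles, setting aside eastern larch beetles. This picks a lure without revealing why it works. Order a candidate if it wins consistently across blocks. If both do, take frontalin only if its extra beetles outweigh any added predator losses. If neither does, order the Atlantic lure.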